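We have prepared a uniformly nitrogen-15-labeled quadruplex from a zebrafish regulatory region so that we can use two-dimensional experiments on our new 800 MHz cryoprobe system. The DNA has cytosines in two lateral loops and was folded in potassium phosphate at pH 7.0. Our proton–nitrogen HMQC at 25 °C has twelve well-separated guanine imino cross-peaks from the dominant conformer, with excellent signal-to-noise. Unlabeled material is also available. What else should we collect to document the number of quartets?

You need spectra of that same folded sample at other pH values, especially below 6. The nitrogen dimension separates overlapping signals, but it cannot rescue exchange-broadened ones, which decay during the transfer delays. A loop C•C pair alternating between protonated and neutral states can hide all four iminos of the quartet beneath it, so a four-layer core could give your twelve cross-peaks. Lowering the temperature may never bring the loops into slow exchange.

First, decide whether your conformer is dominant enough to integrate. If it is not, use unlabeled DNA to compare rapid and gradual cooling near pH 5.8 and 7.2, starting in 20 mM potassium phosphate with 30 mM KCl. Higher salt can worsen the broad background after quenching in acid. Fold the labeled material by the best route.

From then on, do not reanneal, as that would redistribute the conformers. At 25 °C, collect an HMQC and a nitrogen-decoupled proton spectrum near each of pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Confirm from the aromatic peaks that populations stay constant. Reversible gains and losses within an otherwise preserved pattern point to local exchange. A different pattern points to refolding, in which case an acidic count cannot describe your neutral sample.

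Next, integrate the proton spectrum with the greatest imino intensity, probably an acidic one, because HMQC volumes are not reliably quantitative. The number of quartets is A/(4a), where A is the conformer's whole Hoogsteen imino area and a is its mean isolated one-proton area. Alkaline points are secondary because exchange with water also costs intensity.

Finally, look for missing cytosine H5–H6 TOCSY cross-peaks, which warn of exchange or overlap, and track guanine H8 shifts to find the affected face. Close an H1–H8 NOE cycle for each quartet at the counting pH, using site-specific labels where assignments remain ambiguous.

How widely this loss occurs is unknown, and its cause is inferred. Your series may simply confirm three quartets.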